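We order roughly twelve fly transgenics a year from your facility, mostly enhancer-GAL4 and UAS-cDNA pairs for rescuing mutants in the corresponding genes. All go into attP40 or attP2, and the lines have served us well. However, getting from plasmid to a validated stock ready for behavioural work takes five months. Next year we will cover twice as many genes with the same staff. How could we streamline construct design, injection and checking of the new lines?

The biggest saving will come from running the genes in batches through one fixed workflow. I would keep attP40 and attP2, since they work for you, and send about six constructs each quarter. Around three months from plasmid to checked stock is a reasonable target, with extra time where mutant recombinants or backcrossing are needed.

For design, use one GAL4 backbone and one UAS backbone with standard cloning junctions, have the cDNAs synthesised, and verify everything by whole-plasmid sequencing. Default to drivers in attP2 and cDNAs in attP40, and plan the crosses when you order, since a mutation on the same chromosome will need recombining. Search the Janelia, Vienna Tile, CRIMIC and FlyORF collections first. An existing Trojan or CRIMIC line can supply both driver and mutant allele, leaving only the UAS to make.

For injection, book slots ahead and supply clean midiprep DNA. If staff time is the limit, outsource transformant screening and balancing too. At 25°C, expect transformants about four weeks after injection and balanced stocks by about eight. Insertions at one site should be equivalent, so keep two per construct and work up one. While you wait, build the balanced mutant stocks that will receive them. If backcrossing takes up much of your five months, move the landing sites and balancers into your behavioural background once and arrange injection into those stocks.

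For checking, run one PCR for site and insert identity on each founder after it has mated. As soon as there are spare males, cross each driver to UAS-GFP and each UAS line to a standard driver, so expression checks run alongside balancing. A common small tag lets one antibody serve throughout, where the proteins tolerate it. Keep driver-only and UAS-only controls in the first behavioural run, and test insertions as heterozygotes, since attP40 homozygotes can have phenotypes of their own. If a pair rescues only some phenotypes, score those that remain with the driver alone in wild type, since a gene's own enhancer fragment can itself disturb a behaviour, though how often is unknown. If it does, try an unrelated enhancer covering the same cells, as a remake with LexA or at another site may carry the problem along.

Before starting, look over the dates for your last few lines to see where they sat waiting, and tackle that step first.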